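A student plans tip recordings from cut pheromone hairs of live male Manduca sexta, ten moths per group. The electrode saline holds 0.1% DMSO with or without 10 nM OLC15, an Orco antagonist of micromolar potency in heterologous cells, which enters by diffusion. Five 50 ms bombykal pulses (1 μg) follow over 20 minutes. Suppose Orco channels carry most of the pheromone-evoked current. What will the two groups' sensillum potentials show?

Suppose the experiment ends with matching responses in both groups and the conclusion that Orco carries little of the pheromone current. Under the stated premise that conclusion would be wrong, yet the vehicle group, baselines and bombykal responses could all look healthy. The step those checks cannot see is whether enough antagonist ever occupied Orco.

The main risk is therefore the dose at the dendrite. Passive diffusion can at best bring the free concentration in the sensillum lymph towards the 10 nM in the electrode. Taking a half-inhibitory concentration of roughly 1 to 10 μM and simple binding, that would block only about 0.1 to 1% of the response. Slow movement along the narrow hair, adsorption to glass and cuticle, and binding to abundant lymph proteins would probably reduce exposure further. Partitioning into membranes is unlikely to rescue it, since that also occurs in the cells used to measure potency.

Native Manduca channels could be more sensitive than heterologously expressed ones, but they would need to be roughly a hundred to a thousand times more sensitive to give half inhibition, even with perfect delivery. Nothing given suggests that. A strong bombykal pulse could also conceal modest block, because sensillum potential saturates as conductance rises, although this is secondary to the concentration shortfall.

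Both groups should therefore show essentially the same negative-going sensillum potentials, with similar amplitudes and any adaptation or drift shared across the five pulses, even though Orco carries most of the current. That result would say nothing about Orco's contribution. An informative test needs a concentration series of roughly 1 to 100 μM, as solubility allows, with matched DMSO, time for entry and subsaturating bombykal doses. It should also show that OLC15 delivered this way suppresses activity evoked by an Orco agonist such as VUAA1 in the same hairs.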